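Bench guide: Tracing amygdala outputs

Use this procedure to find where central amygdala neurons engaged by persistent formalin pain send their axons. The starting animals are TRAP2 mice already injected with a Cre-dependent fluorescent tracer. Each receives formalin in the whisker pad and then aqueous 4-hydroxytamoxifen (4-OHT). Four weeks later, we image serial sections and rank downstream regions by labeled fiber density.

1. Give 4-OHT about five hours after formalin. Dosing at the one-hour Fos peak risks tracing neurons activated by handling and puncture. Their response fades, while formalin activity lasts.
2. Confirm the delay, because evidence is limited. Compare labeled amygdala cells after saline and formalin at two and five hours against 4-OHT alone. Expect saline to remain elevated at two.
3. Use the delay that leaves saline near baseline and formalin high, even with fewer cells, since unwanted axons look identical. Neurons active only during acute pain may be missed.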